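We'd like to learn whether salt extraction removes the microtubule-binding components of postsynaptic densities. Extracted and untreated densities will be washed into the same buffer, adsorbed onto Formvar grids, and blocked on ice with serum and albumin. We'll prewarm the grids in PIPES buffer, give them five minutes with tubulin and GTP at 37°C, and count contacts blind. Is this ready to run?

Leftover salt upsetting polymerization is the natural concern, but washing both preparations into one buffer answers it. My hesitation is that you change the support's conditions after blocking and assume that it still binds nothing. A large surface needs only weak sites, in quantity, to retain a good deal. Something comparable happens when heated-tobacco aerosol is piped to an analyser: an initially clean path delivers less and less nicotine, probably because accumulating condensate takes it up.

Your film is the surface, and you will be photographing what it retains. Microtubules lying on it will touch both kinds of density by accident. Extracted densities could therefore seem to keep an activity that they have lost, and you might wrongly dismiss the proteins in the extract.

So make one change first. Formvar blocked solely on ice can still catch microtubules at 37°C, possibly through sites exposed by warming, and your buffer step would leave those uncovered. Replace it with 15 minutes at 37°C in 10% goat serum, including protease inhibitors at 1:100 to protect the densities, and rinse briefly before tubulin. The size of the bias isn't established, so count microtubules on sample-free grids with no block, the cold block and both blocks. Start the extraction comparison when the first confirms assembly and the last is close to bare.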